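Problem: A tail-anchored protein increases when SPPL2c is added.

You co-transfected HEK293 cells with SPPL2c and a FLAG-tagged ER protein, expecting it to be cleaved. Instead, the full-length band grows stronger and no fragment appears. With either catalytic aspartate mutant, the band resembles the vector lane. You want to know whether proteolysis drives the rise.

Possible cause: SPPL2c may be protecting the intact protein through contacts that need its aspartates. Your mutants would then mimic a requirement for cleavage. This has been described for only one partner, so test it directly.

Remedy: Repeat the transfection with a PAL-motif mutant, which preserves both aspartates, and an active control mutated near an aspartate. Assay all constructs on a known substrate. The PAL mutant must be inactive, with normal expression and localization.

Convert normalized FLAG signals to R = (mutant − vector)/(wild type − vector), reporting replicate uncertainty. Pull down FLAG and quantify SPPL2c relative to recovered target, using SPP as the specificity control.

Interpretation: A PAL value near one shows that the rise needs no proteolysis. Weak binding by the aspartate mutants then suggests protection at the active site. When all inactive mutants lose the rise, preserved binding favors proteolysis, whereas lost binding leaves the cause unresolved. Check mRNA and preferably turnover before calling it stabilization, then examine the endogenous protein.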